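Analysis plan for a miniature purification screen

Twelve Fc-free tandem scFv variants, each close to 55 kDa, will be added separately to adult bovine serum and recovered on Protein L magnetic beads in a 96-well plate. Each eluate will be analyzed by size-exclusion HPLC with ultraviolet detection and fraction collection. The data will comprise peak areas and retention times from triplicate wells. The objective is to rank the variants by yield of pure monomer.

Ultraviolet peak areas count all coeluting proteins, and Protein L eluates from bovine blood can include IgG, albumin–product complexes and a kappa species near 50 kDa. The last overlaps the monomer, so area alone may overstate yield. Carryover on beads is uncertain and will be checked with serum-only wells.

Neutralized eluates will be exchanged into PBS, pH 7.2, and incubated with Protein G beads to bind IgG. **The supernatant, containing the Fc-free product, will proceed to HPLC.** IgG clearance will be calculated from ELISA results as 1 − (final IgG mass / initial IgG mass). Recovery will be measured for every variant, and any that binds Protein G will bypass this treatment and be reported separately.

Approximately 500 ng per fraction will be examined on silver-stained, nonreducing 8% gels. A 50 kDa band that shifts to about 25 kDa upon reduction will be scored as probable light-chain dimer. Immunoblots will distinguish product from albumin. Rankings will use product-specific measurements of the cleanest monomer fractions, excluding the dimer shoulder, with residual contamination reported alongside.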